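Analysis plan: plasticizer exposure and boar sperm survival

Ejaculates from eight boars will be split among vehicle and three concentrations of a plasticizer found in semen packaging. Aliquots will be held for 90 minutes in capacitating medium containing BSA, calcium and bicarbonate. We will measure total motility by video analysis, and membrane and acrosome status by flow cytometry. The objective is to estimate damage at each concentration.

Samples will be stained, fixed and dispersed before acquisition. Under capacitating conditions, moving sperm adhere to each other and are lost from the gate, so live staining exaggerates death and total acrosome reaction. A compound that halts movement could release live cells and appear protective.

Each 1 mL suspension of one million sperm will receive 1 µL of fixable viability dye for 30 minutes, followed by paraformaldehyde to 2%. Washed cells will undergo 10 minutes in 1% Triton X-100, another wash, and FITC-PSA labeling in Accumax.

Endpoints will be the percentages membrane-intact (dye-dim), total reacted (PSA-dim) and live reacted (dim for both). Each will be compared with vehicle within boar and reported beside motility.

Support for this preparation comes from stallions, so we will first validate it in highly motile boar controls. Percent intact minus percent motile should be approximately zero or higher. Shortfalls well over four points will prompt microscopy and improved dispersal. A high gated fraction will not count as validation, because an entire clump registers as one event.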